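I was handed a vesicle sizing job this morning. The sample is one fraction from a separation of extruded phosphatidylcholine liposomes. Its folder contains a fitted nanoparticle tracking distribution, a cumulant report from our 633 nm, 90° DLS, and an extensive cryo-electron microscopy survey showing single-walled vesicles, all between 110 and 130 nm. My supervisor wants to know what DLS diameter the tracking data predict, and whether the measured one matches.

The standard move is to reweight the tracking counts by thin-shell scattering, and its weakness is that it can make a broad vesicle population look narrow. With these optics, the weight crests around 225 nm and disappears around 350 nm, so it probably trims both ends of a wide distribution. For such a sample, I would keep the number weighting and compare its relative variance with the polydispersity index.

My fraction only runs from 110 to 130 nm, though, and I know that independently from microscopy. Across that interval the weight rises smoothly by less than a factor of two. There are no distant tails to suppress, so I can go ahead with the ordinary conversion.

I will multiply each count by d⁴[sin(qd/2)/(qd/2)]², taking d in nanometres and q as 0.0187 nm⁻¹ for water. Then I will normalise the products and use the weighted mean diameter as my prediction. It should sit close to the number mean. If the DLS diameter is far from it, I will check both instruments with beads and look for aggregates in the cuvette.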